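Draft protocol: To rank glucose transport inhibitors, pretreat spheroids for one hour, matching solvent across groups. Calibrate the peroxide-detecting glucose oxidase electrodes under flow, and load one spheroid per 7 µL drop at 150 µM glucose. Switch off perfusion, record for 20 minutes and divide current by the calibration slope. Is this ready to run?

Comments: The calibration is made while the sensor's reaction product is being swept away, then applied when it is not. Any reporter that is made continuously and removed slowly can stay abundant after its source has dwindled. Here peroxide may keep the current high even as untreated spheroids drain their glucose. The controls would look inhibited already, and a good compound could be discarded. Some setups largely escape this accumulation, so establish whether yours does.

1. Run a pilot at the planned volume, concentration and duration, with tissue-free drops and an enzyme-free, hydrogel-coated electrode in every drop.
2. Keep direct calibration if enzyme-free current is small beside the glucose signal and tissue-free drops read correctly, allowing for evaporation.
3. If peroxide is substantial, measure its clearance by stopping flow on a peroxide-only solution, and extend recordings to hours.
4. Multiply background-subtracted current by the remaining fraction of drop volume, and fit two exponentials, one for peroxide and one for glucose.
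5. Use the measured clearance to tell them apart, subtract the enzyme's contribution from the glucose rate constant, and rank inhibitors on the remainder.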